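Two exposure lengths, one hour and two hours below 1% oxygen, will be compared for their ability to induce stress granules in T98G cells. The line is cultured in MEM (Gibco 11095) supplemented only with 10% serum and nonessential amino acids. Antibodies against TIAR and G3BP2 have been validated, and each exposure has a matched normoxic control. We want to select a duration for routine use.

The usual first choice is to expose cells in their existing medium, and we will do so. That choice risks false negatives when the medium includes sodium pyruvate, which can inhibit hypoxic granule formation. This MEM is formulated without it and none is added, so an exchange is unnecessary.

We will fix immediately after exposure and count double-labeled cytoplasmic foci in at least 100 cells per condition, in triplicate. We will adopt the shorter duration if it clearly raises the percentage of positive cells while controls stay negative, and otherwise judge the longer one by the same rule.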